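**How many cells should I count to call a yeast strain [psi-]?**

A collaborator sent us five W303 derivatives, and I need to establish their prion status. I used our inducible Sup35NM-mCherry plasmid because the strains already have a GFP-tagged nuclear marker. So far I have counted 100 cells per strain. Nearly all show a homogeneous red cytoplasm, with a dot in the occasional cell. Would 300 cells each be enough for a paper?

**Best answer**

Dots appear when newly made Sup35NM joins existing prion aggregates and carries its fluorescent tag with it. Any fluorescent tag that has been cut loose stays spread through the cytoplasm. That is probably why Sup35NM-mCherry looks mostly homogeneous even in [PSI+] strains, although the mechanism is not settled. Counting more cells cannot fix this, so your five strains remain unclassified.

As green is taken, switch to Sup35NM-TagRFP-T. It also gets degraded, but its fragments appear to be dark, and foci remain visible.

Run established [PSI+] and [psi-][pin-] strains with the new construct in the same session, using identical induction, for example 50 µM copper sulfate for a copper-inducible promoter. Image as soon as the positive has obvious dots. **A negative counts only if that positive shows foci.** Then compare the percentage of dotted cells with both controls, keeping rings and rods separate because they suggest newly forming aggregates in [psi-][PIN+] cells.

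For the paper, back up each assignment with semi-denaturing agarose electrophoresis for SDS-resistant Sup35.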